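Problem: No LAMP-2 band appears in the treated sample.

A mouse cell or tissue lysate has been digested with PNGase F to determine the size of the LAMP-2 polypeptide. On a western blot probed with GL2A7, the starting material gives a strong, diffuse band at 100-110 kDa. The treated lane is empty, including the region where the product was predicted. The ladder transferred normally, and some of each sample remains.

Most people first repeat the digest with more lysate and fresh protease inhibitors. That is unlikely to restore the band, because GL2A7 is expected to stop recognizing mouse LAMP-2 after PNGase F, even when the polypeptide is intact.

The fix that matters most is changing the antibody. Use one validated on deglycosylated LAMP-2. An antibody to the unglycosylated cytoplasmic tail is a good candidate, provided it matches your isoform. Look for the product at roughly 40-50 kDa.

To confirm the diagnosis, include a mock reaction that is denatured and incubated identically without enzyme. Also probe the digest for LAMP-1 with C54H11. A normal mock band and strong, shifted LAMP-1 point to lost recognition, which detection by the second LAMP-2 antibody confirms. If the mock is empty too, investigate handling or proteolysis. Never use the blank itself as a measure of abundance or as proof of complete digestion.

The evidence for this behavior is limited and differs among labs, so verify it in your samples and do not assume that other clones share it.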